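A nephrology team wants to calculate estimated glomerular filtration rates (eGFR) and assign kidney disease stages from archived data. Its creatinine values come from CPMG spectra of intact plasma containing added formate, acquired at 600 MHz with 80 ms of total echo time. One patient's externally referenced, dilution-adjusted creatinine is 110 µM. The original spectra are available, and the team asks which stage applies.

**1. Can 110 µM go straight into the eGFR equation?**

No. The equation expects total creatinine, and CPMG loses signal when creatinine binds protein. Kidney function would look better than it is. Because fast-exchange binding also widens the peak, the archived spectrum lets you estimate the shortfall.

**2. Suppose the half-height widths are 1.80 Hz for creatinine and 1.00 Hz for formate. A protein-free standard with matching buffer, temperature and apodization gives 1.00 and 0.80 Hz. What value should be used?**

Formate does not bind, so its extra 0.20 Hz reflects shimming. Binding accounts for 1.80 − 0.20 − 1.00 = 0.60 Hz. At these settings, the empirical factor is 0.567 × 0.60 + 0.9984 = 1.34. Use about 147 µM, labelled as a linewidth-corrected estimate.

**3. Should everyone receive that factor?**

No. Binding varies between patients, so measure each spectrum. Check the corrected values against certified reference plasma or methanol-extracted aliquots. Errors of around a tenth can remain, so treat stages near a boundary as uncertain.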